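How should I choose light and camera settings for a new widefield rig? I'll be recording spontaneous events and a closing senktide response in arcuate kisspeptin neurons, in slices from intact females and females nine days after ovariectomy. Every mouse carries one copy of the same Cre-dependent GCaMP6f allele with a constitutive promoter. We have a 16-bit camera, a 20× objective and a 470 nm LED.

You might fear that estrogen will regulate reporter production as it does kisspeptin, but your constitutive promoter separates the two.

What remains is that your groups differ physiologically, and your label responds to physiology. Such a label can idle at quite different levels even when equally abundant, so one group may not fit the recording window of the other. Optimize on your intact slices and you risk truncating responses after ovariectomy. Do the reverse and intact events may vanish into noise.

That direction is a known peculiarity of these cells: resting GCaMP6f fluorescence can be severalfold higher after gonadectomy, without more frequent events, possibly because calcium handling changes.

So run senktide on trial slices from each group. Use a shared setting if it resolves intact events and keeps all peaks unsaturated. Otherwise choose one exposure and gain, and vary only LED power to equalize the resting histograms. Aim initially for a 90th percentile below about 30% of range, roughly 20,000 counts for you. Note the measured power for every slice, express events as ΔF/F0, and scale detection thresholds to each cell's noise.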